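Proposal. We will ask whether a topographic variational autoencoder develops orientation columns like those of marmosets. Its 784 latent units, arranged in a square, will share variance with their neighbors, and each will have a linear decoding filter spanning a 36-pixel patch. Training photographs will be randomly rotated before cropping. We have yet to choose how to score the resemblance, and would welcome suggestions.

Review. An excess of horizontal and vertical edges in the photographs is taken care of by the rotations.

The choice of score turns instead on the fact that a unit's address carries no guaranteed information about location in the stimulus. In such systems, several orderly districts may all describe one location, and their order disappears once they are superimposed.

Here the addresses are cells of the latent square. Scoring that square would assume the smooth retinotopy that marmoset cortex has and your model may lack, biasing the verdict toward success. Topographic ICA is known to mislead in this way. For your autoencoder it is an open possibility.

I recommend defining the orientation map in visual space from the outset. Fit a Gabor to each decoding filter, exclude poor fits, and display orientations at the fitted centers without smoothing, with the latent square alongside. For four, five and six orientation classes, measure how far each class's binned centers diverge from a regular lattice, using about one bin per unit. Compare this with 10,000 uniform random sets of equal size, and with orientations reshuffled among the centers. Verify that planted domains are detectable with your unit count and realistic scatter, and make any comparison with marmoset column spacing conditional on clustering beyond both baselines.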